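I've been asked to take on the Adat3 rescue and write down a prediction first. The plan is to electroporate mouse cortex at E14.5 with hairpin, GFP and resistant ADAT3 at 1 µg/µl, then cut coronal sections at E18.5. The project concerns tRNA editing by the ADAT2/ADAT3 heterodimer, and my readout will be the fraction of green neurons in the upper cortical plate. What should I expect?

My mix contains one chain of an enzyme that has two. I'm relying on the cell to provide the other, in whatever amount my plasmid demands. But why should it? If a chain is only stable when paired, raising its production without raising its partner's could mostly make useless protein.

ADAT3 fits that description in vitro, where it tends to aggregate by itself. Endogenous ADAT2 probably can't keep up in neurons, though I must treat that as inference. Whatever the mechanism, ADAT3 alone doesn't rescue in this tissue. So I predict about 20% fewer neurons in the upper plate after knockdown, and much the same with my add-back. It would be easy to present that as a nonspecific hairpin.

I mustn't read it that way. One subunit can fail even with its partner's gene untouched, and the informative rescue contains both. I'll request ADAT2 under the same promoter and run knockdown with empty vector, ADAT3, ADAT2 and the pair, beside a non-targeting control. ADAT2 and the pair also go in without knockdown. With ADAT2 present, I'll try ADAT3 at 0.5, 0.75 and 1 µg/µl and keep the lowest that works completely. I expect only the pair to come close to control.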